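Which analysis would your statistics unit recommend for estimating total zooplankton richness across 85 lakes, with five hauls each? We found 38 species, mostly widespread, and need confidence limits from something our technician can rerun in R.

I'd use the Chao2 incidence estimator, with lakes as the sampling units. Pool the five hauls from each lake into one presence or absence per species, because hauls from the same lake aren't independent samples of the region.

In the iNEXT package, build a 0/1 matrix called m, with 38 species rows and 85 lake columns, and run ChaoRichness(list(lakes = m), datatype = "incidence_raw"). This gives the estimate and 95% confidence limits that won't fall below your observed count. The iNEXT function adds an accumulation curve and sample coverage, and can reasonably extrapolate to about 170 lakes.

With mostly widespread species, expect an estimate close to 38. Chao2 depends on the species found in exactly one or two lakes, so recheck those identifications and report both counts. It is strictly a lower bound, and applies to the habitats, season and mesh size you sampled. If no species is confined to one lake, the estimate will be 38, which suggests a nearly complete list.

For a quick cross-check, specpool(t(m)) in vegan gives the first-order jackknife. A multispecies occupancy model would be worth the extra work only if you also need individual lake richness or environmental effects corrected for detection, so keep the haul-level records.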